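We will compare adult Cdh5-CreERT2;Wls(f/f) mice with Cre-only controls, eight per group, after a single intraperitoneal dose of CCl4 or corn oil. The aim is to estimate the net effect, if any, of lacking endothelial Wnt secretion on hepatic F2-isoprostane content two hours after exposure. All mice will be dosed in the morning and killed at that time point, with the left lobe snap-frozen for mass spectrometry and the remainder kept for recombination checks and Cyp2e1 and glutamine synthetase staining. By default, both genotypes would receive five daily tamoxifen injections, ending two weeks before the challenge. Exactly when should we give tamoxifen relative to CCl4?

The interval must allow tamoxifen to clear and the consequences of Wls deletion to develop. Tamoxifen and its metabolites can inhibit lipid peroxidation and alter hepatic drug metabolism, so dosing close to the challenge could distort F2-isoprostanes. Their half-lives in mice are on the order of hours to a day, although the oil depot prolongs exposure. Two weeks should leave little drug, and both genotypes receive the same course. The Cre-only controls also account for Cre activation, while the corn oil groups supply each genotype's baseline.

Recombination occurs during and shortly after the injections. Existing Wls protein and secreted Wnts then decay, β-catenin signaling falls in pericentral hepatocytes, and its target proteins decline. Cyp2e1 turns over within hours to a couple of days, so two weeks allows ample time for it to respond. Glutamine synthetase may lag, and deletion may be incomplete, but the planned staining and recombination checks address both.

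Cyp2e1 converts CCl4 into the radical that initiates lipid peroxidation, so the knockouts may form fewer isoprostanes simply because they activate less CCl4. That would complicate a study of susceptibility or repair after equal injury. Here, however, the aim is the net effect of lacking endothelial Wnt secretion, and reduced bioactivation is part of that effect. Shortening the interval to preserve Cyp2e1 would remove part of the quantity being estimated while increasing tamoxifen carryover. Induction after CCl4 could achieve nothing within two hours, which is also too early for regeneration to affect the measurement.

Neither residual drug nor an undeveloped phenotype poses enough risk to change the schedule. Both genotypes should receive tamoxifen on days −18 through −14, followed by CCl4 or corn oil on the morning of day 0, as planned.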